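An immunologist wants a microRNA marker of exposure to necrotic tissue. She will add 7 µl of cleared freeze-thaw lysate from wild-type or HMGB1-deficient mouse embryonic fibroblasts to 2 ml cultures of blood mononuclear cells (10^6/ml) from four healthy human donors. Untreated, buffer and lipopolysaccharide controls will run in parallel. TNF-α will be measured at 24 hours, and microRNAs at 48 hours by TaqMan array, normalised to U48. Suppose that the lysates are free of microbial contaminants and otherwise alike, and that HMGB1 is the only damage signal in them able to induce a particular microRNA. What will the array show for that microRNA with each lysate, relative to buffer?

The array reports how much of a mature microRNA sequence is in the harvested cells relative to U48, whatever caused it to be there. So it helps to ask what you would see if HMGB1 did nothing: the two lysates would give the same value, either at the buffer level or raised together by something they share.

One shared feature is their mouse origin. To obscure the result, foreign material would have to induce this microRNA about as strongly as HMGB1 does. That is unlikely here. You are adding a cleared lysate at only 0.35% of the culture volume, with no intact mouse cells to stimulate lymphocytes, and T cells specific for processed mouse proteins should be rare and expand little in 48 hours. Innate receptors have no general means of recognising a protein as murine, while HMGB1 is almost identical in the two species and should act on human cells. Any residual species effect would also appear with the deficient lysate, so it could not create a difference between them.

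The lysates could also carry mouse microRNA that the human assay detects, since many mature sequences are identical. However, it would have to survive two days in culture and remain with the harvested cells in amounts rivalling the content of two million cells. That is unlikely for most targets, and assaying the equivalent lysate input would check it cheaply.

Under your assumptions, expect the microRNA to rise with wild-type lysate, giving a lower Ct after normalisation to U48, and to stay at about the buffer level with HMGB1-deficient lysate. The size of the rise will vary among donors. TNF-α need not follow the same pattern, because other damage signals may still induce it, and the lipopolysaccharide arm will tell her whether the marker also responds to microbial stimulation.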